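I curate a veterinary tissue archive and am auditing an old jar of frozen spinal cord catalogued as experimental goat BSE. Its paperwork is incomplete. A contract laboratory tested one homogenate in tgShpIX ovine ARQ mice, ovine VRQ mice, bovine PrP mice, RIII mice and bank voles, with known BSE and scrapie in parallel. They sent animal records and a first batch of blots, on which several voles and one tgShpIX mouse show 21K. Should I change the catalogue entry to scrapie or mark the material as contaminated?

Relabelling on those blots could write off a correctly identified specimen. Authentic goat BSE can give 21K in a sizeable share of bank voles and a minority of tgShpIX mice. Even uniform 19K in another ARQ line would not make your result suspect, because matching PrP sequences do not guarantee matching patterns. Nor would 19K alone confirm the label, since scrapie can produce it.

First, confirm that all hosts received aliquots of that one homogenate, and judge each host against its own references.

Second, request a separate blot for every positive brain and tally 19K, 21K and mixed results. Any 19K means BSE is still possible.

Third, work out transmission efficiency in the three transgenic lines. Leave out negative animals that died before day 100, and multiply the proportion positive by a weight for the average survival of positives. The weights are 1.00 for under 200 days, 0.83 for 200–299, 0.67 for 300–399, 0.50 for 400–499, 0.33 for 500–599 and 0.17 for anything longer.

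Fourth, rank the three values, which matters most for your decision. Expect BSE to transmit well to ARQ and bovine PrP mice and less efficiently to VRQ mice than to either.

Fifth, seek agreement from the blots. BSE should be mainly diglycosylated in bovine PrP mice, where 19K arising from scrapie is much less glycosylated. RIII mice should show 19K for BSE and 21K for scrapie, even the CH1641-like kind.

Finally, record the specimen as BSE-like if profile and blots fit BSE. Exclude BSE only if both indicate scrapie, and enter it as inconclusive if they conflict or all lines transmit poorly.

This approach has a narrow evidence base, so make sure your reference groups show the expected contrast. Low titre in the cord could distort the ranking, and the approach is untested on mixtures, so it cannot certify purity.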